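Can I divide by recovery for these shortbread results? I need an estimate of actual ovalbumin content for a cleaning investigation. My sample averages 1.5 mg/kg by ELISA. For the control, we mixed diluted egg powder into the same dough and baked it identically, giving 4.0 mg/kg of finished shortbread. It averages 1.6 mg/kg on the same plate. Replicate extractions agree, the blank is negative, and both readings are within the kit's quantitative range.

Your control reads 1.6 and your sample 1.5, so you have measured recovery at practically the concentration you need. Trouble arises when a factor from a much more concentrated control is applied to a trace sample. Recovery from baked food can fall with concentration, leaving the corrected result about twofold too low. Your control went through the same bake at the same trace level, so its factor already includes any such loss. Go ahead and divide. Recovery is 1.6/4.0, or 40%, and content is 1.5/0.40, or about 3.8 mg/kg. Report that with its uncertainty.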